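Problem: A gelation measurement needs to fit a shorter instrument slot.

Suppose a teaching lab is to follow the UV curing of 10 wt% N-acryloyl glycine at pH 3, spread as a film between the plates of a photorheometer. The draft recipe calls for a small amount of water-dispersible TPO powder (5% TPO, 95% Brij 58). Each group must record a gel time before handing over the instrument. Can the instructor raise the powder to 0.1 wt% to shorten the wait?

The usual fix for slow gelation is more initiator, and its flaw appears when the solution has to form uniform droplets. With 25 wt% N-acryloyl glycine dispersed in oil in a coaxial glass device, 0.1 wt% of this powder gives particles whose size coefficient of variation exceeds 50%. The surfactant is the main suspect, since it may push dripping toward jetting. That job calls for 0.001 wt% powder and about 20 minutes of UV.

This sample, however, is a film. The plates set its shape, and there is no droplet formation to disturb or size distribution to protect. At 10 wt% monomer, raising the powder to 0.1 wt% roughly halves a film's gel time, so the usual fix is right.

1. For each 10 g of solution, use 1.0 g of monomer and 10 mg of powder, with water making up the balance and the pH set to 3. The loading refers to the whole powder.
2. Mix until the powder is evenly dispersed, and keep the vial wrapped in foil.
3. Load the film, using the same gap, temperature and lamp intensity for every group.
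4. Record a short baseline in the dark, with a small oscillatory strain at a fixed frequency.
5. Switch on the UV, note the time, and follow the storage and loss moduli.
6. Read the gel time by one agreed rule, such as the point where the storage modulus overtakes the loss modulus.
7. Run one film before the class and use it to set the length of each slot.

Monomer concentration has a much larger effect, with films gelling within seconds at 25 wt% and taking several minutes at 5 wt%, but changing it also changes the gel being measured. Keep the monomer at 10 wt% and go ahead with 0.1 wt% powder.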